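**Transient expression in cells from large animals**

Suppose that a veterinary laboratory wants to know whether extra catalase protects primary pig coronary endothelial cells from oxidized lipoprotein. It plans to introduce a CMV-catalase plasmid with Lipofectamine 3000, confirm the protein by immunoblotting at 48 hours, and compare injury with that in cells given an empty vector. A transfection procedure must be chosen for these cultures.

A rushed experiment could conclude that catalase offers no protection when hardly any extra enzyme was made. In primary human aortic endothelial cells, this kind of transfection yields little protein, and sustained MRT67307 treatment increases it four- to fivefold. The benefit is unproven in pig coronary cells, so the human recipe serves as the starting point.

Supply 5 µM MRT67307 immediately before complexes made with 2.5 µg DNA per million cells. After 4 hours, rinse and **add complete medium with the drug at 5 µM again**. In the human cells, treatment that ends before or at this rinse brings no improvement. Remove the drug at about 24 hours and measure at 48, with identical exposure for the empty vector.

First run this schedule with a GFP plasmid beside a drug-free transfection, counting both fluorescent and attached cells at 48 hours. Sensitivity differs among cell types, so titrate the drug if cells are lost. Take forward a dose that improves expression while preserving the monolayer, and use it for the catalase experiment.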